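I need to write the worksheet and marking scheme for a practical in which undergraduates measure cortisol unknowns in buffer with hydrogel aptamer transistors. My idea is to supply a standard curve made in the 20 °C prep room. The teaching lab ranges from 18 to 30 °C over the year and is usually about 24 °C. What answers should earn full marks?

I can't set marks until I know the curve transfers. These sensors can go silent or reverse with temperature while their blanks look normal, so careful students could get wrong answers. If refolding of the unbound aptamer is responsible, that would make a good discussion topic.

I'll run triplicate blanks, mid-range and near-saturating doses on one device at 18, 20, 24 and 30 °C, alongside a nonbinding strand. Unless sign and size hold at both doses, I'll pilot water baths at a responsive temperature and mark against a curve made there.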